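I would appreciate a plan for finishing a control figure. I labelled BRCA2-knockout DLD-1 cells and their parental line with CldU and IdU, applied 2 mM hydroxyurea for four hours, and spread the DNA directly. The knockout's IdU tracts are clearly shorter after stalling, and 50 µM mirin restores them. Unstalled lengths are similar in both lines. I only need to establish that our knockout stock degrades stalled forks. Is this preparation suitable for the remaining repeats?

Direct spreading is the usual preparation, and its weakness is that a tract still stains when just one labelled strand survives. That can conceal degradation, as appears to happen with RAD52 inhibition, and calls for S1 nuclease digestion of permeabilised cells. Your cells, however, lack BRCA2. Both nascent strands are lost in that background, and you can already see the shortening, so S1 is unnecessary for your question.

Continue with your present protocol.

1. Complete independent repeats with both lines, keeping the unstalled, hydroxyurea and hydroxyurea-plus-mirin conditions.
2. Hold the pulse lengths and spreading technique constant, and code the slides before scoring.
3. Measure IdU only in well-separated fibres that carry both labels.
4. Calculate a median for each condition in each repeat, and use the independent experiments as your units of comparison.
5. Plot the distributions with those medians overlaid.

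If the knockout consistently loses tract length after stalling and mirin restores it, report that your stock shows the expected MRE11-dependent fork degradation.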